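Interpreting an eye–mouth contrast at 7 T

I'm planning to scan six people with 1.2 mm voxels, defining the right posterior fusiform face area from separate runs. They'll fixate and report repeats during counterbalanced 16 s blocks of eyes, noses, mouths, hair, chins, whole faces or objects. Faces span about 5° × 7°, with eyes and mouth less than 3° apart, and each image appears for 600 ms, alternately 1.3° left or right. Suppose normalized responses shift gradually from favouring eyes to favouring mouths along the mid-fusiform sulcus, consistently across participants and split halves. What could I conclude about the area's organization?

Fusiform face area voxels pool neurons with broad, overlapping receptive fields, typically several degrees across and concentrated near fixation. Eyes and mouths do land at different retinal heights, which your sideways shifts leave intact. To explain the gradient, though, that offset of under 3° would need a fine, orderly map of elevation along the sulcus. This area has only coarse position biases, making that unlikely.

You could reasonably conclude that the right posterior area has a reproducible internal organization, with relative preference changing gradually from eyes to mouths along the sulcus. This describes graded biases in overlapping populations at the millimetre scale, without implying separate eye and mouth modules.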